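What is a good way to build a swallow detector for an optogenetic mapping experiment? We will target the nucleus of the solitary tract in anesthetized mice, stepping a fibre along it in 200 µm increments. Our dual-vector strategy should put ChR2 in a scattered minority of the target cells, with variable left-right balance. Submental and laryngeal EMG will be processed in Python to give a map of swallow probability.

Best answer. Design it around the fact that you will be exciting scattered fragments of a system that produces an ordered movement. Fragmentary drive might be enough to activate the participating muscles, yet too little to set their normal sequence running. If that happens at some fibre positions, a detector that only asks whether both channels crossed threshold will mark them as swallow sites, and your map will be too large.

There is a tentative precedent in the postinspiratory complex. Sparse, uneven ChR2 there need not leave the submental muscles quiet. Both groups can burst, but the larynx peaks first, and the activity is limited to the pulse and extends as the pulse does. Incomplete engagement of the swallow generator is one possible explanation. The pattern isn't established for your nucleus, so have the detector look for it without assuming that it occurs.

Start with water swallows from each mouse. At every position, deliver several pulse lengths between 40 and 200 ms, and extract peak order, persistence after light offset, and the slope of burst duration against pulse duration. A swallow should lead with the submental peak, persist after brief pulses and have a slope near zero. Don't demand that it match water swallows in size. Provide separate outputs for reversed, pulse-tracking bursts on both channels, for mainly laryngeal activation and for no response, and plot the reversed responses on a map of their own.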